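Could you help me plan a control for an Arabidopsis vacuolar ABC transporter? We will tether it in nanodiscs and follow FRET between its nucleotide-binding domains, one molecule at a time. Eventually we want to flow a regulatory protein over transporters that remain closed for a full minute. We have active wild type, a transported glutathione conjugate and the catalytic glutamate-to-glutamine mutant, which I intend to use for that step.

Find out how long the mutant stays closed before building on it. The substitution traps TmrAB, but bovine MRP1 tethered in detergent at room temperature opens after some 30 seconds regardless. Because it quickly shuts again, short movies hide the problem. Your plant protein needs its own check.

First, prepare untrapped wild type, the mutant, and wild type with vanadate. Vanadate goes with the active enzyme because it holds ADP in place after hydrolysis.

Second, keep all ligands in the imaging buffer. For MRP1, 5 mM ATP and 2 mM MgCl2 are workable, with 1 mM orthovanadate in the vanadate sample. Treat these as starting values and supply your own substrate.

Third, lower the illumination and extend the frames until traces are several times longer than untrapped closures. Photostabilized dyes should last roughly 100 seconds at 300 ms per frame, though you will lose some fast transitions.

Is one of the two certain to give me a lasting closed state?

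No. The mutation may add no time, and vanadate leaves some transporters mainly open, including ABCB7 in nanodiscs as seen by cryo-EM. Both could fail, and the comparison lets you learn that before relying on either.

Fourth, extract closed occupancy and closed dwell time from each sample. Measure irreversible bleaching separately from FRET drops that recover, and correct the dwells accordingly. State how many molecules never close, and leave those out of the kinetics.

Finally, sort the candidates. Drop one that is mostly open. Keep one that is mostly closed but opens at the untrapped rate solely for identifying the closed FRET value. Proceed to the regulatory protein only with a preparation that clearly outlives untrapped wild type and holds for the full minute.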